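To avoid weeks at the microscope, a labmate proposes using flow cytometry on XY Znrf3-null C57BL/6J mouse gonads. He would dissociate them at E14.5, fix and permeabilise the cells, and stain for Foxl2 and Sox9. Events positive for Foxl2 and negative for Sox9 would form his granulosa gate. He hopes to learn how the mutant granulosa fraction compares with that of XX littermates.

The weak point is the name on the gate. This mutant has many extra supporting-like cells, which express Pax8 and have raised Foxl2. A cytometer can mistake them for granulosa cells just as a microscopist can. The Sox9 requirement might remove some, but how many is not established.

He should keep a few mutant and matched control gonads for sectioning and Foxl2/Pax8/Sox9 RNAscope. After confirming that faint Pax8 is detectable above the negative control, he should count the share of Foxl2-positive, Sox9-negative cells that carry Pax8 at any level. Looking only for bright cells would miss the Foxl2-rich supporting-like cells, since they express the least Pax8.

Some weakly positive cells could be immature granulosa cells, so they should stay in the report, and the gate should be described as marker-defined whatever he finds.

If the share is too small to alter his comparison with XX gonads, the gate can stand. If it is large enough, he should first try adding a Pax8 stain sensitive to weak expression to every sample, reporting the Pax8-positive and Pax8-negative parts of the gate separately.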